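Fluorescence from frozen and thawed leaves is supposed to rank winter wheat for hardiness. I note that it works better on undamaged leaves picked in late winter than on freshly hardened ones, possibly because weeks of frost alter their photosynthetic membranes. A uniform test evidently leaves a sample's past intact.

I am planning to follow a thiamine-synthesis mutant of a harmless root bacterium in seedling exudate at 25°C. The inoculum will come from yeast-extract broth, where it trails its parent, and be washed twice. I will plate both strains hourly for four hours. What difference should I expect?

My samples will have a past as well, with broth in place of winter weather. The resemblance is only in pattern: I suspect stored thiamine, which enzymes reuse. I may see no difference, and wrongly decide that roots feed the mutant. The evidence is thin, resting on probable quinone carryover in Listeria, so I need to check.

Trailing in broth does not rule out enough vitamin for hours of growth in exudate. I will find a thiamine concentration in defined medium that caps yield but keeps cells viable, raise both strains on that and on plenty, and assay each with and without thiamine added back. If the depleted mutant alone stalls and thiamine revives it, its normal growth probably ran on reserves.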